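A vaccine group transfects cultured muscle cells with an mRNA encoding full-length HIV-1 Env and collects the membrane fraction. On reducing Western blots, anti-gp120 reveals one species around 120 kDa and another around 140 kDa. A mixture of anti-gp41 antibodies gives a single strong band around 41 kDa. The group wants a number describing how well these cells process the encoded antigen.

Each cleaved gp160 yields one gp120 and one gp41. With C cleaved and U uncleaved molecules, anti-gp120 gives signals of roughly kC and kU, where k is its response per molecule. Anti-gp41 gives aC for free gp41 and bU for precursor. A large a does not guarantee a useful b, even for a mixture, so a missing precursor band cannot establish that U is zero. This disparity is sparsely documented and needs checking for each Env.

Because gp160 can migrate near 140 kDa, provisionally assign the upper band to U. Test it with an antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, provided its epitope is present. Include untransfected membranes and comparable known gp160, which must stain for a blank to count. Even weak specific staining of only the upper doublet band supports precursor. So do products near 60 and 90 kDa after complete PNGase F digestion, and preferential binding of GNA lectin to that band.

With that assignment, k cancels, giving C/(C + U) ≈ lower/(lower + upper) for unsaturated, background-subtracted anti-gp120 signals. Transfer, binding differences and gp120 shedding keep this approximate.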